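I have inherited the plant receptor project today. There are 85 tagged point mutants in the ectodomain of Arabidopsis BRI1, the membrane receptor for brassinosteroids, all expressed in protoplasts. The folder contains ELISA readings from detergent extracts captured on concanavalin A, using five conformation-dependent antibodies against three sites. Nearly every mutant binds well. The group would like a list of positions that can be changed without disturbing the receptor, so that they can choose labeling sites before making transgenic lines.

Most people would sort the spreadsheet and hand over everything with strong binding. But that only tells me about receptor that dissolved and stuck to lectin, and the plants will need it in a membrane. Extraction might alter epitope exposure, or capture might favor a subset of molecules. Whatever the cause, a stretch that looks forgiving on plates can contain several times as many apparent folding defects on cells.

So my main job is to stain fixed, permeabilized protoplasts with the same panel for flow cytometry, **including the mutants that passed**. Rechecking failures alone could never uncover a missed defect. If 85 is too many, my sample must cover conserved and buried positions.

First I'll titrate extract and antibodies against wild type into the linear range, aiming for flow signals over five times background. Both datasets get converted to 100 × (mutant − mock)/(wild type − mock). Anything with tag expression under about 40% goes aside. I'll flag possible misfolding wherever all five antibodies drop under 50%, using that rule for both assays.

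Then I'll label each mutant retained in both, impaired in both, or format-dependent, and see whether disagreements cluster in particular repeats. Borderline calls need replicates. Real disagreements get a surface-delivery or hormone-response test, remembering that lost signaling doesn't prove misfolding.

If an unflagged mutant falls under 25% for one antibody while noncompeting ones exceed 75%, I'll note a candidate epitope residue and check the structure for an indirect effect.

I don't know that BRI1 will show any gap. The evidence for this effect is narrow, formats often agree, and flow can miss things too. Only running both will tell me. Until then, my list is headed "retained antibody binding after solubilization and lectin capture."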